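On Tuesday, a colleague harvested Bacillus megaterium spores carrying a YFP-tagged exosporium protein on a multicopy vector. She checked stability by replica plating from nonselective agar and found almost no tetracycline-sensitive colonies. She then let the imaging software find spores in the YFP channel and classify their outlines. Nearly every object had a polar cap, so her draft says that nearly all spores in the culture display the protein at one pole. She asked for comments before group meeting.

The software found spores by their fluorescence, so dark ones never entered the count. The plating cannot fill that gap, since a plasmid-borne fusion may leave many spores unlabeled despite retention above 99%. Her images support polar caps among labeled spores only. She should outline a few hundred spores in brightfield and calculate the share brighter than untagged controls. For a population claim, she should repeat this with one chromosomal copy, which tends to be fainter but label over nine in ten. Evidence for that level is narrow, so she must measure it.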